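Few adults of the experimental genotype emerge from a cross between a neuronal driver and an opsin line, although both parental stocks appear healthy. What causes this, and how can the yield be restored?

The likeliest cause is that room or incubator light activates the opsin during development. Only the progeny carry both driver and opsin, so the parents stay healthy. Rear the cross in foil on food without added retinal, then give adults 0.2 to 0.4 mM retinal for three days before testing. Darkness matters even on ordinary food, which supplies enough chromophore for some sensitive opsins.

If that doesn't restore the yield, consider these causes:

- High expression may be toxic or produce dark leak. Trafficking and ER export signals on an inhibitory opsin may add to the risk, though such lines can also work well at 20xUAS. Rear at 18 to 20°C, or use a weaker insertion or fewer UAS repeats. Check that unlit survivors behave like the parental controls.
- The driver may be active in essential cells during development. Add tub-GAL80ts, rear at 18°C and shift adults to 29 to 30°C for two or three days, or choose a narrower driver.
- The chromosomes may share a harmful recessive mutation or insertion site. Try the opsin at another landing site.

To separate these in one generation, set up dark crosses at 25°C and 18°C, alongside the driver crossed to UAS-GFP at the same landing site. Count against balancer siblings, expecting half to be experimental with one balanced parent and a quarter with two balanced on different chromosomes. If siblings are scarce too, use more young virgins and fresh yeast, or reverse the cross.

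Keep collecting for several extra days, because the experimental flies may emerge late.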